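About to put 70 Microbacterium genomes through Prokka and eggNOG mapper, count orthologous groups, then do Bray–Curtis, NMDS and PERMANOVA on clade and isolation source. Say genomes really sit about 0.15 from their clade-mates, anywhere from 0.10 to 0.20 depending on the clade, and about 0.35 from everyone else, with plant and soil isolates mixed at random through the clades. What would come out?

You should get clearly separated clades on the NMDS, a very strong clade effect in PERMANOVA, and little or nothing for isolation source. Expect a clade R² of roughly 0.7 to 0.8, with p at the permutation floor, which is 0.001 for 999 permutations. Source should explain around 1–2% and will usually be nonsignificant.

PERMANOVA works on squared distances, and yours are about 0.12 between clades against 0.02 within them. With several reasonably balanced clades, that puts most of the variation between groups, although the exact share depends on their number and sizes. A randomly distributed two-level label such as plant versus soil explains, on average, 1/69 of the total when fitted alone to 70 genomes, and less after clade.

Your clades do differ in spread, and PERMANOVA can respond to that, particularly with unequal group sizes. It would matter if the groups overlapped and their centres barely differed. Here, even the loosest clade has internal distances of 0.20, well below the 0.35 separating it from the others. A dispersion test may well be significant, but the clade effect reflects real separation and would be about as strong if every clade had the same spread.

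On the plot, look for low stress and compact clusters, possibly squeezed almost to points because NMDS uses only ranks, with plant and soil isolates intermingled in each.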